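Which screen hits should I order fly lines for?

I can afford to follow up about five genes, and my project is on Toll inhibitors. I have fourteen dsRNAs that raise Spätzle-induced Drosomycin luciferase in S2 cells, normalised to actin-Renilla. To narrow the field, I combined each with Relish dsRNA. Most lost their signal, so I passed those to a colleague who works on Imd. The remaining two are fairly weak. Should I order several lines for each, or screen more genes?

Take the other twelve back first, because your filter may have removed the best Toll inhibitors. In S2 cells, Spätzle induction of the Drosomycin reporter requires Relish as well as Dorsal, while upstream Imd components are dispensable. An enhanced Toll response can therefore vanish with Relish dsRNA too. Rebuild the shortlist this way.

1. Calibrate your cells, since results are not consistent across labs. Transfect the reporter, normaliser and Spätzle construct together with each of these dsRNAs: MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny. Add induced and uninduced GFP dsRNA wells, and read at about 48 hours.

2. Calculate R as firefly divided by Renilla, and percent activity as 100 × R(knockdown) / R(induced GFP). Expect the first three knockdowns to approach the uninduced level and the other five to keep most induction. Use your own values for exact effect sizes.

3. Verify the Imd-side dsRNAs on an Attacin A reporter after four hours with heat-killed E. coli. If the upstream ones suppress that response but spare the Spätzle response, your Relish result is unlikely to reflect Imd signalling. If they reduce both, investigate unintended Imd stimulation before ranking anything.

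4. Redo all fourteen double knockdowns with MyD88 and, separately, Imd. This is the step that decides your order. Compare each with the candidate plus GFP dsRNA, keeping total dsRNA equal. Favour strong hits whose increase disappears with MyD88 knockdown and survives Imd knockdown. Those suppressed by Imd knockdown are the ones to discuss with your colleague.

5. Interpret suppression only as a need for that adaptor. It doesn't put your gene upstream, because a downstream inhibitor could be restraining basal signalling from the adaptor.

6. Order lines for the best five and measure several target genes, with and without infection. One knockdown can move different targets in opposite directions. Don't assume the Dorsal and Relish requirement carries over to adults, where Toll works mainly through Dif.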